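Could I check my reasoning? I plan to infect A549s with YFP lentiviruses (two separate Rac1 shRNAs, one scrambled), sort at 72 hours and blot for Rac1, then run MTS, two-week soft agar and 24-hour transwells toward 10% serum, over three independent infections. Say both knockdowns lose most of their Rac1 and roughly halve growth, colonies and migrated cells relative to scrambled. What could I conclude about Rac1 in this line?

You could conclude that Rac1 supports growth, anchorage-independent colony formation and migration toward serum in A549 cells.

I'd ask whether the hairpins could be doing this by hitting other genes, but off-target silencing depends on sequence. Two different hairpins would have to produce similar accidental effects in all three assays while both also depleting Rac1, which is unlikely. The scrambled cells share the burden of infection, YFP, hairpin expression and sorting, and three independent infections make a one-off bad culture implausible. The phenotype also fits Rac1's roles in actin protrusion and cell cycle progression.

Could slower growth account for the transwells? If cell number takes three or four days to fall to half of control, the gap over 24 hours is only roughly 15–20%. With equal viable cells seeded, that falls well short of halving the migrated count.

So I'd go ahead, show each hairpin separately against scrambled with the infection as the replicate, and report that Rac1 depletion reduces all three readouts by about half.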